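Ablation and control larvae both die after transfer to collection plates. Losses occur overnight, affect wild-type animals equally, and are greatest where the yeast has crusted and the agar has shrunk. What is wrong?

The plates are most likely drying out overnight. Crusted yeast and shrunken agar show water loss, and equal deaths in wild type argue against the ablation.

1. Use fresh, thickly poured plates, and store spares bagged at 4°C.
2. Mix the yeast to a soft paste, avoiding puddles that drown larvae.
3. Keep plates lidded in a loosely closed box with wet paper towels, away from the incubator fan.
4. Transfer larvae promptly with a damp brush.

To confirm, split wild-type larvae between your current setup and the humid box, and count survivors next morning. If they still die on moist plates, check the actual shelf temperature, as overheating also dries agar, then try fresh yeast and a new batch of plates.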